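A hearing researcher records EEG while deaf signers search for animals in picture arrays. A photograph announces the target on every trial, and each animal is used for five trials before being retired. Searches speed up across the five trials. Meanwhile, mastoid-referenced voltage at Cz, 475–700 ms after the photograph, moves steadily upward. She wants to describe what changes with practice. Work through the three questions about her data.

Voltage rises both when a positivity grows and when a negativity shrinks.

**Does her result show mounting effort?** Not by itself. That reading assumes a late positive component, but photographs can evoke a negative slow wave that diminishes with repetition.

**How can she distinguish them?** She should pool repetitions, plot Fz, Cz and Pz, and map the window. Sustained frontocentral negativity supports the slow wave, a still provisional label. Centroparietal positivity supports the positive component.

**What should she score if it is negative?** She needs signed Cz means per repetition over 475–700 ms, kept apart from the N2 (200–250 ms) and N400 (350–450 ms).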